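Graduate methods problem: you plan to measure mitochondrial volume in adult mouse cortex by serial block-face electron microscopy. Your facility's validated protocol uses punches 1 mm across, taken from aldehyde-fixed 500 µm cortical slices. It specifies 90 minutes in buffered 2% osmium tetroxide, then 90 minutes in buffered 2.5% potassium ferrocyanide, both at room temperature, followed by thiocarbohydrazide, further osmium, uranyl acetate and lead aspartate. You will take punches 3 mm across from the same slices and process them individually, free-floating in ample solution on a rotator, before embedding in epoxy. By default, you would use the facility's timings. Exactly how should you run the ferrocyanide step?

The ferrocyanide step acts on osmium already in the tissue, and inadequate penetration would leave uneven membrane contrast. That could bias mitochondrial segmentation in the interior. Since diffusion time scales with distance squared, tripling the punch diameter might seem to require a ninefold longer incubation.

The relevant distance, however, is to the nearest exposed surface. Both punches are discs cut from 500 µm slices, so no point in either lies more than 250 µm from a flat face. Even in the 1 mm punch, the centre is twice as far from the rim as from the faces. The validated protocol therefore already relies mainly on penetration through the thickness. Widening the disc removes some supply from the rim, but leaves the shortest path unchanged. The same reasoning applies to the preceding osmium step.

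This argument would fail if one face lay against the vial or another punch, because the effective path could then double. Individual, free-floating processing on a rotator keeps both faces exposed. Each punch also contains nine times as much tissue, which could deplete a small reagent volume, but the solution is ample and continually mixed. Wider discs are easier to crack once osmicated, although that has no bearing on incubation time.

Extending or warming the step is not automatically safer. Ferrocyanide changes the chemistry and distribution of the osmium on which later staining builds, so a different exposure could shift contrast away from the validated result.

The wider punches thus carry little added risk of an understained core. The step should be run as specified, in buffered 2.5% potassium ferrocyanide for 90 minutes at room temperature, following the osmium, with each punch free-floating on the rotator.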